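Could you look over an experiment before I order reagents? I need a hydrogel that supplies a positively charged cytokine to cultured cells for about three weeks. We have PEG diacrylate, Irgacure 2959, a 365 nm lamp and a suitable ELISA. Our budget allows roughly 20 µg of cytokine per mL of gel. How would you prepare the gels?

Ordinarily the protein goes into the precursor, but at your concentration almost none may emerge detectably, probably because curing radicals damage or tether it. Add it afterwards instead.

Cure protein-free 10% PEGDA (4 kDa) with 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows a positive protein's escape. Wash for five days, sterilise and rinse. Soak in five gel volumes of 2 µg/mL cytokine for 24 hours at 37 °C. Evidence for weeks of release covers only IL-4 in vitro, so pilot your own cytokine at its intended dose.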